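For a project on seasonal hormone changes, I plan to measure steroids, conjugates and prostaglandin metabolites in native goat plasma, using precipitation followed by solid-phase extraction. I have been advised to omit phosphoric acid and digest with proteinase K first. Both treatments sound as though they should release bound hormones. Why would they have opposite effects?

Steroids largely bind proteins, and precipitation discards those proteins, so anything trapped with them is lost. Digesting first may free that fraction, though calcium and warm shaking could explain the gain instead. In spiked, stripped plasma, digestion raises recovery and phosphoric acid lowers it. The acid's effect is unexplained.

For endogenous goat hormones, the benefit is a working assumption. Start without acid, shaking 250 µL plasma with 5 µL each of proteinase K (20 mg/mL) and 0.25 M calcium chloride for 15 minutes at 37 °C. Then precipitate, and load the supernatant onto HLB at about 25% methanol.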